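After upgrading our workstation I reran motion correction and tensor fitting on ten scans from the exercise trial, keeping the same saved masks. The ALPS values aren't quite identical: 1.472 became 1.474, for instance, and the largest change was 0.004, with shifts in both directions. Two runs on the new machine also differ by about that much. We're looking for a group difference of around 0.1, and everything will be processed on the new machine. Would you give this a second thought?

No, I'd go ahead. Your largest change is about 0.3% of the index and 4% of the difference you're looking for, and it goes in both directions. Two runs on the new machine differ by just as much, so there is no sign that the upgrade introduced a bias. Noise this small will add practically nothing to the variation between participants or between repeat scans.

The likely source is the motion correction, which can involve random voxel sampling and parallel calculations that round slightly differently on each run. If you use FSL eddy and want closer repeatability, its --initrand option fixes the random sampling, although you don't need that for a valid comparison.

Process everything on the new machine as planned, including any baseline scans already analysed, and keep the software versions and settings fixed until the trial is finished. Save these ten comparisons with your processing notes, as they make a handy reference after any future update.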